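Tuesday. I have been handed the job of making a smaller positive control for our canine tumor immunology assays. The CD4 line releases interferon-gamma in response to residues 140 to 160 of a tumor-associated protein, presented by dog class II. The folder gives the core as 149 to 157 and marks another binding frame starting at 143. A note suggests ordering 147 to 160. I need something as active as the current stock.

I should count back from the core first. P1 is 149, so P-4 is 145, and my default is native 145 to 160.

The suggested start at 147 keeps the standard P-2 and P-1 contacts. But 145 and 146 could be worth severalfold in potency, and glycines there would only partly make up for them. Would cutting further help with the other frame? Its P1, at 143, is already gone when I start at 145. Chasing its remaining anchors would just eat into my own flank. Even with its P1 inside that flank, I would want evidence before removing it.

I am borrowing thin mouse evidence, so I need to check it in these cells. I will compare the parent with starts at 145, 146 and 147, plus a control with glycines at 145 and 146. All will have the native core, end at 160 and share terminal chemistry. I will titrate them together and fit response = baseline + (maximum − baseline) × dose / (EC50 + dose). A shorter peptide replaces the stock only if its EC50 and maximum both match on repeated runs.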